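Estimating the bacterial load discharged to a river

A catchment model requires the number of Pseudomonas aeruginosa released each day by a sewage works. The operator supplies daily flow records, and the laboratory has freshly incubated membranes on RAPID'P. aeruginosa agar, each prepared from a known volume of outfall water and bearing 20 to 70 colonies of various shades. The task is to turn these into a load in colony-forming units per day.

The load depends on which colonies are counted. Scoring only blue or green ones mostly counts other species and misses the brown-tinged majority of P. aeruginosa. Include brown and mixed shades, then confirm each colony by streaking directly onto the same agar for 21 ± 3 hours at 41.5 °C. Around one in four will not grow without the membrane, yet very few true colonies are lost. Then calculate load = (colonies regrowing in a target colour ÷ litres filtered) × litres discharged daily. Some false positives remain and these proportions are provisional, so identify a subset by MALDI-TOF.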